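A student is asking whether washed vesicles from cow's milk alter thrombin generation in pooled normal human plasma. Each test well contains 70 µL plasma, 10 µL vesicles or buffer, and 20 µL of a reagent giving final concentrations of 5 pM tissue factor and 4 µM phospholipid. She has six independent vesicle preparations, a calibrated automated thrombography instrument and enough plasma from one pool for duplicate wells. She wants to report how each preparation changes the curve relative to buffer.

Question 1. When does a vesicle experiment need specially treated plasma, and does this one?

Answer. It does when washed vesicles are the only trigger. Tissue factor pathway inhibitor (TFPI) in the plasma damps weak samples, giving late, poorly repeatable curves that may never finish. Leaving out corn trypsin inhibitor and phospholipid is not enough. The remedy is to block TFPI with antibodies, using plasma collected in low-contact-activation tubes to keep the blank flat.

Here, however, every test well receives 5 pM tissue factor and ample phospholipid. That reagent starts a prompt, complete thrombin burst without help from vesicles, so she should use the ordinary assay in untreated plasma.

Question 2. How should she run the plate?

Answer. She should thaw the plasma at 37°C, mix it gently and set up duplicates of each preparation and of the buffer control, all with the trigger reagent. Calibrator wells should contain the same plasma, with thrombin calibrator replacing the trigger. After warming the plate for 10 minutes, she should dispense calcium and fluorogenic substrate and record for about an hour. As in any run, she should confirm that duplicates agree and curves return to baseline. Her buffer control should give a full curve because it contains tissue factor.

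Question 3. How should she interpret the results?

Answer. She should take lag time, peak thrombin and endogenous thrombin potential, which is the area under the curve, directly from the software. For each measure, she should average the duplicates and calculate percentage change as 100 × (vesicle value − buffer value) / buffer value. She can then summarize the six preparations with a mean and confidence interval. The result describes how the vesicles modify strongly triggered clotting. It does not show whether they can start clotting alone, and a small procoagulant effect could be hidden by the reagent.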